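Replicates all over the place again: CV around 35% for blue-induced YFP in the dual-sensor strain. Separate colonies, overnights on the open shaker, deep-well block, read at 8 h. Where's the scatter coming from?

My best bet is uneven light in the block. Deep wells shade their contents, so small differences in LED position or angle change the dose considerably. Use a diffuser and a saturating intensity, or move to a black, clear-bottomed plate lit from below.

Next is the overnights. On an open shaker, each tube gets a different dose of room light, and both YFP and circuit state carry over. Wrap them in foil, then dilute to the same OD, around 0.01, under dim light.

Aeration comes third, since YFP needs oxygen to mature and by 8 h the wells may be starved. Use at most 500 µL per 2 mL well, a breathable seal and 800 to 1,000 rpm on a small-orbit shaker. Read blank-corrected YFP per OD after an hour's maturation in the dark with translation stopped.

To separate these in one run, spread one dark-grown culture across half the block, and fill the rest with your usual separate colonies in triplicate. Scatter within the single culture implicates the block: light if YFP per OD varies by position, aeration if OD varies too. Tight triplicates with differences between colonies point to the overnights or clones.

If colonies still disagree after dark overnights, suspect plasmid instability and retransform. A CV of 10 to 15% is a reasonable target.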